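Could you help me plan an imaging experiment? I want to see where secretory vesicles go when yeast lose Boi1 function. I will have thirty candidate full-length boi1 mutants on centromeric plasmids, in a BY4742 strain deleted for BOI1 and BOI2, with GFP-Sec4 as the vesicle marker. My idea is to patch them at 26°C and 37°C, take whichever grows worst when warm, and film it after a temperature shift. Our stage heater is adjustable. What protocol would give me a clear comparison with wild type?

Your movies will depend most on pairing the right allele with the right stage temperature, so change the growth test first. In your background, some full-length boi1 alleles on centromeric plasmids fail at 35°C but grow quite well at 37°C, as they do at 26°C. This is true of boi1-1, boi1-2 and boi1-3. Your patches would reject useful mutants like these, and filming one at 37°C could show growing cells that you might mistake for cells without Boi1 function.

Here is how I would proceed.

1. Shuffle out any wild-type covering plasmid at 26°C, so that each strain relies on its mutant copy. Use the strains that carry GFP-Sec4, since those are what you will film.
2. Spot serial dilutions of all thirty, from cultures of equal density, at 26, 30, 35 and 37°C. Include the marked wild-type strain on each plate. Don't narrow the field at 37°C beforehand.
3. After two days, choose two or three mutants that look healthy at 26°C and fail cleanly at a temperature where wild type grows. One that fails only at 35°C qualifies.
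4. Assign each mutant a temperature at which it actually fails. From then on, that single restrictive temperature is enough, unless you tag, truncate or otherwise change the Boi1 construct, in which case repeat the spots.
5. Measure the temperature in the imaging chamber itself. Don't turn the heater up for good measure, because two extra degrees can bring these alleles back into a range where they grow.
6. Grow cells at 26°C, image them before the shift, and then follow GFP-Sec4 and bud growth over a time course, since plates won't tell you how quickly the defect appears. Treat wild type identically, and film unshifted mutant cells too.

If your best candidate fails at 35°C and recovers at 37°C, keep it and film it beside wild type with the chamber held at 35°C.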